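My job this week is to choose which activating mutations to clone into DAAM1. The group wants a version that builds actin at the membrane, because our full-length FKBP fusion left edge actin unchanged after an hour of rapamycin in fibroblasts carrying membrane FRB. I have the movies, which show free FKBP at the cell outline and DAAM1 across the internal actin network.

I may not need mutations at all. DAAM1 never arrived, probably because actin retains it, so these movies cannot establish autoinhibition.

First I will free it with 500 nM latrunculin A plus 1 µM rapamycin for about 15–20 minutes. Once actin foci appear and DAAM1 lines the membrane, I will wash three times quickly with warm medium containing 1 µM rapamycin and film regrowth immediately. If edge actin exceeds that in cells pulsed and washed without rapamycin, our existing construct can redirect recovery. Cloning can wait for that answer.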